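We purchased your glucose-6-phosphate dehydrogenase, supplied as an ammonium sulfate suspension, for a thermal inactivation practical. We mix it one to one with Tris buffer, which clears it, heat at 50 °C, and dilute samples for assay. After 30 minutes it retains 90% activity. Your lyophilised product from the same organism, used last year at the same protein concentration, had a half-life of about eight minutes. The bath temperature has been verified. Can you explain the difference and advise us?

The most likely cause is ammonium sulfate carried over from the suspension. These are typically about 3.2 M, so your one to one mixture still contains around 1.6 M. That is low enough for the enzyme to dissolve, but high enough to stabilise it strongly against heat. Diluting for the assay comes too late to help.

To remove it, spin the suspension at about 12,000 × g for 10 minutes at 4 °C, discard the supernatant and dissolve the pellet in your Tris buffer. Pass this through a desalting column equilibrated in the same buffer, since the pellet retains some salt, then match last year's protein concentration and pH.

Before the class, heat desalted enzyme with and without 1.6 M ammonium sulfate at the same pH, sampling onto ice at 0, 5, 10, 20 and 30 minutes. Rapid inactivation only in the salt-free tube confirms the explanation, and would make a good student exercise.

If the desalted enzyme is still too stable, check that last year's buffer was the same and that yours contains no NADP, glucose 6-phosphate or BSA, which can protect it. Then raise the temperature in 2 to 3 °C steps until the half-life suits your session. Alternatively, returning to the lyophilised product is the simplest way to keep your existing protocol.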